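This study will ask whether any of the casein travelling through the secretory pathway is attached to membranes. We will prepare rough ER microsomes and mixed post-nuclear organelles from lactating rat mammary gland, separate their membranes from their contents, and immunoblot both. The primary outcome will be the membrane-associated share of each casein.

Carbonate resistance will not define association. In these organelles, extraction at pH 11.2 leaves a little luminal β-casein even with saponin present, and this residue can float with membranes, so a gradient would not correct the error.

We will instead extract 100 µg of organelle protein for 30 minutes in 250 µl of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin. This clears β-casein more completely while retaining some αs1-casein. All handling will be at 4°C with protease inhibitors.

Membranes will be pelleted at 110,000 g for 1 hour, washed in 10 mM HEPES pH 7.4 and floated through sucrose. The supernatant, gradient fractions and pellet will be blotted beside an unpermeabilised control.

A preparation will qualify only if calnexin floats and both β-casein and protein disulfide isomerase are released, since loss of the isomerase alone does not establish casein clearance. In qualifying preparations, we will score casein enriched in the floating fractions as likely membrane-bound.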